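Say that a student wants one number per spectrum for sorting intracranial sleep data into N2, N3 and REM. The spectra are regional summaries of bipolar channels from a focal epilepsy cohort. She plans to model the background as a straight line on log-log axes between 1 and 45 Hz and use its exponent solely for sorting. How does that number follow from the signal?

Background power falls with frequency. Approximating it as P(f) = 10^b / f^χ and taking logarithms gives log10 P(f) = b − χ·log10 f, so χ is the negative of the fitted slope.

Had she added a knee term, giving b − log10(k + f^χ), the exponent would be nearly equal across these stages, and she would compare knee frequencies. Her model has k = 0, however, so χ summarizes the whole tilt, including the effect of any bend. That exponent separates N2, N3 and REM. She should fit her line and sort by χ as planned.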